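In fixed sections of human skeletal muscle, Oil Red O places a larger share of lipid at the fibre edge than BODIPY 493/503 does. Expect nearly half its signal within 5 µm of the membrane, against just over a quarter with BODIPY, and about half as many droplets overall. After moderate exercise, Oil Red O may show clear depletion only at the edge of type I fibres, whereas BODIPY shows losses of about a quarter in both edge and centre. Use BODIPY for regional questions, because it detects more droplets and measures lipid content more repeatably.

The cause is unsettled. Oil Red O is less specific for triglyceride, so membrane lipids may inflate its edge signal, and its higher background may hide droplets. Alternatively, thresholding or washing may lose central droplets, or BODIPY may overcount them. The exercise difference could also reflect a noisier stain missing statistical significance.

Mount paired biopsies on one slide as 5 µm cryosections, fix for 1 hour in 3.7% formaldehyde, and permeabilise for 5 minutes in 0.5% Triton X-100. Label fibre type and laminin, and stain with BODIPY for 20 minutes in darkness. Excite at 488 nm and collect at 570–650 nm, a window above the dye's green peak where the signal is mostly triglyceride. Aim to image within a day, since droplet counts can fall by about a quarter within three days in repeatedly imaged sections.

Sampling at least 13 fibres per type per biopsy is a workable start. Using uniform thresholds, calculate content as 100 × stained area / region area for a 5 µm peripheral band and the centre. If you need the subsarcolemmal pool specifically, check whether band width changes your result, trying 2 µm first. Report droplet density and size, and test the region-by-time interaction, because significance in only one region does not establish a regional difference. Compare your effect with the coefficient of variation (100 × SD / mean) for the same fibres across serial sections.

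If a regional conclusion already rests on Oil Red O, restain spare sections with BODIPY.

These patterns hold in vastus lateralis from lean, sedentary young men, so check before relying on them in other muscles, populations or species. BODIPY is not proven unbiased. Electron microscopy agrees that most lipid is central, but can show solely central depletion after harder exercise. That comparison is not like-for-like, since both method and exercise differ. Oil Red O remains suitable for ranking fibre types and detecting whole-fibre depletion, although absolute values differ between dyes.

By default, stain with BODIPY, image promptly, and never claim preferential peripheral storage or use from Oil Red O alone.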